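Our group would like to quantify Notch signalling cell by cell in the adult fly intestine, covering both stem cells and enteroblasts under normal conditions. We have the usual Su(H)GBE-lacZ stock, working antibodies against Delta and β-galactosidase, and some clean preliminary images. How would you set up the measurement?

Obtain E(spl)mβ-lacZ for this job. Your current stock shows enteroblasts well but misses the low Notch activity of stem cells, making them appear inactive. With mβ, expect dim stem cells and far brighter enteroblasts. Tell them apart by Delta staining, since both express the reporter. From each cell's mean intensity, subtract the median of equivalent cells in reporter-free guts, and keep the values continuous. Then induce Notch RNAi in adult progenitors. The dim signal should disappear into background, which confirms that it reflects Notch.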